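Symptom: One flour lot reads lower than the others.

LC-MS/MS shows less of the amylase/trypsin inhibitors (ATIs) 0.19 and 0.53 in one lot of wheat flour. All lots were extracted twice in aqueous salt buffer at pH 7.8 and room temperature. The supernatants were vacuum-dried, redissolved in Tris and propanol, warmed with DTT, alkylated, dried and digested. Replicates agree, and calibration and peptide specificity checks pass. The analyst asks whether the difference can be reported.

ATIs are salt-soluble, so their measured amounts depend on how they leave the flour. Hot propanol/Tris/DTT extraction followed by acetone precipitation can under-recover 0.19, 0.53 and the inhibitor WASI despite excellent bulk yield, without improving CM types. Laboratories disagree on this, so compare workflows on your own flour before ever switching.

Here, extraction was mild and aqueous, propanol entered only afterwards, and nothing was precipitated. That problem therefore does not apply. Report the difference as extractable ATI in mg/g, adding ATI per total protein if the lots differ in protein content.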